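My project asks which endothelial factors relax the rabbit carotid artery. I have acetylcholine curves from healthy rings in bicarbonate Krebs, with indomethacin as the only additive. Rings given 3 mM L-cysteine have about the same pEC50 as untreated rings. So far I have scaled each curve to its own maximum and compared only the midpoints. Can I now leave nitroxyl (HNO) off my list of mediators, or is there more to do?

Matching midpoints can arise because HNO is absent, because inhibition affects only the maximum, or because the scavenger test has failed. Your scaling hides the second possibility, so express relaxation as a percentage of precontraction. A clearly lower plateau counts just as a rightward shift does, even in your current buffer.

If the curves still coincide, they are uninformative. With no chelator present, a few minutes of 3 mM cysteine can leave a genuine HNO donor unopposed in healthy rat mesenteric arteries, a failure that EDTA corrects. That evidence may not carry over to rabbits, so test it directly.

Keep about 26 µM EDTA in every bath. Obtain acetylcholine and Angeli's salt curves with and without 3 mM cysteine, given five minutes ahead. Include Angeli's salt in every group, as diseased vessels cannot vouch for healthy ones. Report confidence intervals for the plateau change and ΔpEC50, which is control minus cysteine (fold shift = 10^ΔpEC50).

Set extracellular HNO aside only if Angeli's salt alone is inhibited. If both responses weaken, HNO is plausible but unproven. If neither does, troubleshoot the assay.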